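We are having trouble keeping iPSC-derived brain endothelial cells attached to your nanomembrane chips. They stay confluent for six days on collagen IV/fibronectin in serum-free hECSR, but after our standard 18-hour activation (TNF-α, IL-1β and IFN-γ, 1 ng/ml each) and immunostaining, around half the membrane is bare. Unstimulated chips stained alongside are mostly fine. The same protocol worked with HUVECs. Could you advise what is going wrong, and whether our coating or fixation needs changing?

The most likely problem is that your cytokine dose is far too high, injuring cells that the staining washes then remove. In serum-free hECSR, these cells can activate overnight at about 10 pg/ml each and detach at a tenth of your dose or less. Your intact controls suggest that the coating and fixation are basically sound. HUVECs may tolerate this dose better, particularly if their medium contained serum.

Photograph the same chips before activation, after 18 hours, after fixation and after staining, and add a dead-cell dye to a spare stimulated chip. The timing of the loss points to the fix:

1. If cells round up, die or leave gaps before washing, reduce the stimulus, since TNF-α and IFN-γ can be synergistically toxic. Your line's sensitivity may differ, so compare 0, 1, 10, 25, 50 and 100 pg/ml each, and use the lowest dose that induces ICAM-1 with coverage intact. Keep the chips humidified overnight.
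2. If they disappear during staining, fix before washing. Add an equal volume of warm 8% paraformaldehyde to the medium for 10 minutes, provided your antibodies tolerate it. Wash slowly with PBS containing calcium and magnesium, keeping the membrane covered.
3. If live cells still peel off in sheets, revisit attachment. Try fresh collagen IV (400 µg/ml) with fibronectin (100 µg/ml), or activate on day three or four if the junctions are ready.

For your next run, I would start with 10 pg/ml each and direct fixation. If you need the full dose, try a 6 to 8 hour exposure or 1% serum, with matched controls, but check coverage because neither may be enough.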